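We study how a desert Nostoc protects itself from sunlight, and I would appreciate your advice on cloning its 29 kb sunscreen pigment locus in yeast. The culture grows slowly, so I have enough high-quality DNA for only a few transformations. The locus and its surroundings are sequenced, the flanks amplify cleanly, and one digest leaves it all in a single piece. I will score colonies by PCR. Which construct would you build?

With DNA so scarce, spend a few extra PCRs on 1 kb arms placed outside a pADH1-URA3 cassette. Standard 50 bp hooks inside it can return no clones, and that space takes only about 130 bp. Long arms by themselves mainly return reclosed vector.

Amplify the arms from the locus boundaries, within the digested piece, retaining the end genes' complete upstream regions. In a cassette-free shuttle backbone, assemble left arm, promoter, short linker, URA3 and right arm, preserving the arms' genomic order and direction. Linearize at a unique site in the linker.

Transform ura3 spheroplasts using 0.1–0.2 µg vector and 2–4 µg digested Nostoc DNA, selecting the backbone marker on 1 mg/ml 5-fluoroorotic acid. Reclosure reactivates URA3 and is fatal, but capture evicts the cassette. Screen even a sparse plate for both ends and the midpoint, and verify rescued plasmids by digestion.

This rests on limited Streptomyces experience. Before committing your DNA, confirm that the drug kills yeast carrying the uncut construct.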